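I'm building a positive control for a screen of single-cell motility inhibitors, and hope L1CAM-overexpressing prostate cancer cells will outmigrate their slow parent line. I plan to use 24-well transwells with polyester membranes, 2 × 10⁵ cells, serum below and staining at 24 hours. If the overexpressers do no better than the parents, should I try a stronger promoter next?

Your construct may change two things that both affect the count: movement and attachment to other cells. When a readout blends traits, a shortfall is easily blamed on the wrong one. People comparing DNA vectors can blame delivery for a low percentage of glowing cells, when a dimmer reporter is probably just leaving some below detection.

Your inoculum will roughly carpet the membrane. Given a day, the L1CAM cells will probably grip one another and stay above it, so you could reject a useful control. More expression might make that worse.

Crowded, extended assays can turn an adhesion protein's boost to motility into an apparent drop. Support for this is slim, so test it in your cells before recloning. Seed 2 × 10⁴ per insert, keeping your dense condition beside it. Fix both lines at 4, 8 and 16 hours, inspecting the tops before swabbing, and count entire membranes. If crowding is responsible, the overexpresser-to-parent ratio should be higher in sparse inserts at matched times. Use the earliest countable time at which those cells remain mostly single.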